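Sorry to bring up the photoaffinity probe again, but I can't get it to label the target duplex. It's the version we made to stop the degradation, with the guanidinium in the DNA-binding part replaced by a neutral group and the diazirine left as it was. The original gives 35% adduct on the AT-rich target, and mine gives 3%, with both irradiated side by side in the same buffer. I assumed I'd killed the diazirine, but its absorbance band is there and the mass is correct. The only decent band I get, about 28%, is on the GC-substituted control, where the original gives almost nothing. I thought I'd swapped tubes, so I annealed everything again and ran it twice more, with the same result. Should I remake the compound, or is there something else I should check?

Don't remake it. Your probe most likely now prefers the GC-substituted sequence. A 28% adduct shows that the diazirine works, and repeating it with freshly annealed DNA makes a tube swap unlikely. The guanidinium probably both anchored the original in the electronegative AT minor groove and kept it out of GC sites by clashing with guanine amino groups. Removing it would cost AT binding and lift the GC penalty, which can reverse the ranking if the remaining scaffold favors GC.

Adduct yields alone can't prove that. The main alternative is that it still binds both duplexes, but only positions the diazirine productively on the GC one. To distinguish these, measure binding without irradiation, using UV melting or footprinting with both probes on both duplexes. Preferential binding to the GC duplex supports a switch, whereas retained AT binding points to crosslinking geometry.

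Then titrate the probe from roughly 0.1 to 10 µM on each duplex, with no-light and no-probe controls and matched DMSO, watching for precipitation of the neutral compound. Compete with a 20- to 50-fold excess of each unlabeled duplex. If the GC duplex competes much better, the labeling is selective. Mapping the adduct will tell you whether it sits at the substituted bases.

If you need the original target labeled, restore the charge with a more stable cationic group, such as an amine, or move the diazirine if binding proves intact. Before any redesign stands in for the original, check that it labels the same site and also rejects the GC duplex. Meanwhile, use the original freshly prepared, and choose a new negative control for this probe, since your current one looks like its target.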